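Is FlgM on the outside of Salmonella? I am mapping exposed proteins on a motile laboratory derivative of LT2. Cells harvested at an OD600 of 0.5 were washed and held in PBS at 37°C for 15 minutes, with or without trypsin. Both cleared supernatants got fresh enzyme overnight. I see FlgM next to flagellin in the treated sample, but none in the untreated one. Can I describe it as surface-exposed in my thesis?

Best answer: This pattern arises when trypsin changes how much of an exported protein is released or recovered. Washed cells in PBS may give almost no detectable FlgM, even with overnight digestion, so secretion does not simply subtract out. The evidence is limited, and increased export, liberation of cell-associated protein and better peptide recovery all remain possible.

Classify your hits by known location before comparing tubes. For FlgM, write "soluble exported protein showing protease-dependent recovery," and check whether it follows ribosomal proteins and EF-Tu, which would suggest lysis. A surface claim needs independent evidence.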